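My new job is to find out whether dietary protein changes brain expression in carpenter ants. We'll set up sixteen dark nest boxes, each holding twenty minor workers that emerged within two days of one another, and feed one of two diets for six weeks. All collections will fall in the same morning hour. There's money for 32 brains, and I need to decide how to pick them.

Daily expression rhythms are the usual objection, but the fixed hour covers those. What nags me is six weeks of growing up, with only an emergence date to vouch for similarity. Contemporaries can reach different stages, and if my picks from one diet are further along by accident, I'll be calling their maturity a response to protein.

Honeybees do diverge like this. After eight days in dark cages, age-mates are nurse-like or forager-like, with very different brain expression, and cuticular hydrocarbons tell them apart. I can only suspect it in these boxes, so I'll look before choosing any brains.

I'll randomly take eight ants per box, weigh them, freeze their brains and profile the hydrocarbons on their unwashed bodies. Brood tenders and foragers from the parent colonies will serve as references, and will show whether weight and gland size are useful supporting signs, as they are in bees. If my ants cluster by state, I'll balance states across diets and model state too, unless diet changes the proportions. In that case, I'll draw the 32 randomly and report both adjusted and unadjusted effects.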